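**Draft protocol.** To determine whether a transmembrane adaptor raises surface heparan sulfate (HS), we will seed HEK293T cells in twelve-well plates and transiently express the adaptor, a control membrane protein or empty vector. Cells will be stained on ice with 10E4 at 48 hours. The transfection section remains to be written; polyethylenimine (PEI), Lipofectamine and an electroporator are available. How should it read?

**Comments.** The unwritten step could alter the endpoint before the test protein has done anything. Whenever a method creates a deficit, an experiment may end up measuring resistance to the method, even with perfectly uniform dosing.

PEI creates such a deficit by promoting uptake of HS proteoglycans. An adaptor that counteracted it would outstain both controls and be mislabelled as raising resting HS. Ephrin-B1 probably gives this kind of protection, although its generality is unknown. Because matching PEI across wells cannot exclude it, write the section as follows:

1. Deliver all three plasmids with Lipofectamine for the primary comparison. If PEI is wanted, run the same set in parallel.
2. Leave additional wells untreated, and harvest everything together without trypsin.
3. Verify that lipid plus empty vector stains like untreated cells. Otherwise, try electroporation and check again.
4. Confirm similar surface adaptor between reagents with a probe that does not bind HS.
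5. Accept a rise in resting HS only if it holds with the verified method and exceeds untreated cells. Report a return toward untreated levels seen solely with PEI as PEI-dependent.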